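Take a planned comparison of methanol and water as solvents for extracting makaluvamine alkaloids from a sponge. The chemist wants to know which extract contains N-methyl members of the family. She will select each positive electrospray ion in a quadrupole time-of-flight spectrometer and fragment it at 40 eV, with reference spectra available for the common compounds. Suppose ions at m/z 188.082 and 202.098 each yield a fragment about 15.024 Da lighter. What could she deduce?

Begin with what is measured. For singly charged ions, neutral mass lost = precursor m/z − fragment m/z. A difference of 15.0235 Da therefore means that one carbon and three hydrogens departed. The subtraction contains no information about their original bonding.

To infer N-methylation, she would need the further premise that only N-methyl compounds give this difference. Under her conditions that premise is false: makaluvamine I, which is methyl-free, goes from 188.082 to 173.058 by losing •CH₃, and to 172.051 by losing CH₄.

The intact ion does count carbons. Protonated I is calculated at 188.0818, and adding CH₂ (14.0157 Da) gives 202.0975 for makaluvamines A and C. Since a count cannot locate the extra carbon, she should require both the formula and a matching reference spectrum, running standards of I and A at her own settings.

"Does anyone actually know how it loses a group it hasn't got?" a student asks.

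Rearrangement of the ring core is the likely explanation, but the route is unresolved. The loss occurs regardless, so she should assign no N-methyl group on that evidence alone.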